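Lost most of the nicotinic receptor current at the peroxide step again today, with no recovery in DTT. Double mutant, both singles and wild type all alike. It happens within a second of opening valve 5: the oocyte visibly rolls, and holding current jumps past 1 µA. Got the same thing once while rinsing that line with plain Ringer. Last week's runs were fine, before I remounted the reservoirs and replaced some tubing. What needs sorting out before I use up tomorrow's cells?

Fix the flow from line 5. A rolling oocyte and an instant leak, even with plain Ringer, mean the cell is being knocked against the electrodes and torn, which DTT cannot repair.

Most likely that reservoir now sits higher or its new tubing is wider. Collect each line's output for a minute, then lower or restrict line 5 to match those that work, typically 2 to 4 mL/min. If the rates already match, look for trapped air or a loose fitting causing a spurt on opening, and reseat and prime the line. Also check that its outlet does not point straight at the cell.

Test today with a spare, unimpaled oocyte, switching repeatedly to line 5 with Ringer in it. Neither the cell nor the bath level should move. Then clamp one and confirm that holding current stays steady. If the jolt persists, move peroxide to a line that behaves well.

Tomorrow, start with one wild-type cell, comparing acetylcholine responses before and after Ringer through that line, then after peroxide. Make the peroxide fresh and check for bubbles, since it can release oxygen while standing. Keep last week's concentration, and exclude the affected runs, which say nothing about your mutants.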